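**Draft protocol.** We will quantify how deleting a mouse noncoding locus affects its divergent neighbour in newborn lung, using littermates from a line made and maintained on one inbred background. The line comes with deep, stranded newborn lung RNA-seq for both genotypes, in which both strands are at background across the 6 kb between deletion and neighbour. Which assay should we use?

**Comments.** Strain differences would be the usual worry, but the single background answers it.

Cutting out one function can remove another housed alongside it. Trimming a fungal protein's predicted secretion signal, for instance, can abolish its recognition by a plant, possibly because useful residues go too. Genomic deletions can likewise remove terminators on either strand, letting hidden promoters transcribe into even divergent genes and perhaps mimic regulation.

Such RNA would have to cross those 6 kb, which are silent on both strands in the relevant mutant tissue. An ordinary assay will do.

1. Extract and DNase-treat lung RNA from both genotypes.
2. Run RT-qPCR across one of the neighbour's exon junctions.
3. Normalise to stable reference genes, and report the fold change with its confidence interval.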